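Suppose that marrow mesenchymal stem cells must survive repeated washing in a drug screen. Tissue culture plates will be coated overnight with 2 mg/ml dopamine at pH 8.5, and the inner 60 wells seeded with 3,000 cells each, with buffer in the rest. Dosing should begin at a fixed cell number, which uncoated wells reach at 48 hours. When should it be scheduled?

Evaporation is the usual concern, but the buffer-filled border largely deals with that. More important is that a timetable is being carried from one surface to another. A surface chosen to hold cells also stays beneath them while they divide, and even a small change in growth rate can overturn a head start.

Here the washing requirement selects the coating, while the schedule depends on division. Dosing at 48 hours could catch the cultures short of their target, distorting the apparent drug sensitivity.

On plastic that already supports growth, this much polydopamine alone can improve attachment yet slow proliferation. Viability signal then exceeds the uncoated control for roughly 12 hours and falls below it over 24–72 hours, because there are fewer cells, each normally active. The effect requires contact, and free polydopamine does not produce it. Its cause is unknown and laboratories disagree, so set the schedule from a pilot.

Seed both surfaces and estimate cell number from DNA at 8, 24, 48 and 72 hours. Over the exponential phase, calculate doubling time as elapsed time × ln 2 / ln(final count / initial count). Book dosing for when the coated wells reach the target.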